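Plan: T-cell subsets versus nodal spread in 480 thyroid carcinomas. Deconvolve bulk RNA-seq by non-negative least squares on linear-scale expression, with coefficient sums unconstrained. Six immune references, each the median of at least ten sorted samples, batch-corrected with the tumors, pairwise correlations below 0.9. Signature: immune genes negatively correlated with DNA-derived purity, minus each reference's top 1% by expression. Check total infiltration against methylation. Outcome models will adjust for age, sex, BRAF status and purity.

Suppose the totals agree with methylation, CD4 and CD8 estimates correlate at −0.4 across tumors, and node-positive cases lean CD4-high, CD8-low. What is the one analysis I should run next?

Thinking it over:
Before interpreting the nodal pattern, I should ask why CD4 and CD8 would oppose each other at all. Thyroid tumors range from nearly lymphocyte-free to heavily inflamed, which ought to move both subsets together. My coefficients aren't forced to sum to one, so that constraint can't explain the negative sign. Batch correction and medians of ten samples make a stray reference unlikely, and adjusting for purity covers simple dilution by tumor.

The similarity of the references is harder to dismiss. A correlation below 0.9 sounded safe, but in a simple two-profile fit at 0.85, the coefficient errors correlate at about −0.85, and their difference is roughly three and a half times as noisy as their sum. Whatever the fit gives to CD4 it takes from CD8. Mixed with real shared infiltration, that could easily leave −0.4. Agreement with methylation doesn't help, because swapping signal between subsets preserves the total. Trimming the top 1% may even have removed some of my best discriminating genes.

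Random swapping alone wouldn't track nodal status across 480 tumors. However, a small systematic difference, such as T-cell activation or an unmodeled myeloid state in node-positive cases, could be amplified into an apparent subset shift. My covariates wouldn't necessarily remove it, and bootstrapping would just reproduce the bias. Similarity makes the split easy to tip, but I still need to ask what is tipping it. Linear-scale least squares responds most to the largest absolute residuals, which usually belong to the most abundant transcripts. I removed those that are abundant in the references and did nothing about those that are extreme only in tumors. A few such genes could be choosing between CD4 and CD8 for me, in which case the subsets may be recoverable.

Before interpreting or merging them, I'll remove the union of every tumor's top signature gene from both matrices and refit, repeating until the correlation is above roughly −0.3. That cutoff is a convenience, and reaching it doesn't prove accuracy. If it takes only a few genes and leaves the discriminating markers, I'll carry the new estimates forward and see whether the nodal lean survives. If pruning fails or exhausts those markers, I'll report combined T cells.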